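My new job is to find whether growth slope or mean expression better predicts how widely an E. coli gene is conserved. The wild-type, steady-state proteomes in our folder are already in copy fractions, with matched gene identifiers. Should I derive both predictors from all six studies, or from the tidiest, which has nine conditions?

The usual worry, that large proteins get overcounted, is dealt with by the copy fractions. What bothers me is judging precision from within a single source, since anything common to all its measurements stays invisible. In brain imaging, one run of a randomly initialised denoiser can look stable under resampling, while a new seed reorders the competing pipelines.

The tidy study would be my one seed. Its slopes may well have other signs elsewhere, probably through both error and regulation. Noisy predictors lose apparent influence, and slopes need more conditions than means, so I could wrongly declare mean expression the winner.

I'll use every study spanning at least twofold in growth rate, fit ln(fraction) separately in each, and pool the slopes by inverse variance. Then I'll repeat the comparison on about 100 random subsets of conditions at several sizes. If the slope's standardized coefficient is still growing at full size, I'll report that its contribution is probably understated.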